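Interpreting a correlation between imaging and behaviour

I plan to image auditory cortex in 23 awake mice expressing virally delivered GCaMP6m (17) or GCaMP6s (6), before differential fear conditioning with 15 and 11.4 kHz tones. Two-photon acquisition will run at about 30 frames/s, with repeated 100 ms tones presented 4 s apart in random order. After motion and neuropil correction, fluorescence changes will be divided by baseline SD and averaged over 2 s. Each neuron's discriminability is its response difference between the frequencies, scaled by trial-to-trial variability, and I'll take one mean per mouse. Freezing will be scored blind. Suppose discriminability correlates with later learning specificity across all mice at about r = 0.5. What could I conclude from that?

With 23 mice, r = 0.5 gives p of about 0.015 and a 95% interval of roughly 0.1 to 0.75, so it is worth asking whether the measurement could produce it artificially.

The mixed indicators are the obvious candidate. GCaMP6s detects sparse firing better, and scaling by variability removes gain differences without equalizing signal-to-noise. To create the whole correlation, though, indicator would have to correlate at about 0.7 with both discriminability and learning. With your 17 to 6 split, that means groups more than two SDs apart on each. Even a generous one-SD imaging difference gives a correlation near 0.4, and a chance association with behaviour would be around 0.2, together contributing only about 0.08 in either direction. Unless the groups were also trained differently, the mixture is more likely to add a little scatter.

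Slow decay could also carry responses into the next trial. Rough half-decay times are 0.3 to 0.8 s for GCaMP6m and 0.5 to 1.5 s for GCaMP6s, leaving up to about 3% and 15% after 4 s. Random tone order turns that residue mainly into noise. Your 2 s window captures most of either transient, 33 ms frames sample both comfortably, and the few spikes typically evoked by a 100 ms tone should rarely saturate either sensor.

You could conclude that mice whose cortical neurons better distinguish the two tones before conditioning tend to learn more specific fear afterwards. The association accounts for about a quarter of the variance in this sample, though its true strength is uncertain. I'd mark the indicators on the scatterplot and report the indicator-adjusted estimate, expecting little change. Showing that cortical discriminability causes the behavioural difference would require manipulating it.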